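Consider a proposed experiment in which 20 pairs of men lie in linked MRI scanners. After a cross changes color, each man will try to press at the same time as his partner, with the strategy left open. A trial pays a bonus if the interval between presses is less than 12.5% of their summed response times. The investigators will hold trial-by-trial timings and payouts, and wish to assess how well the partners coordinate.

A payout under this rule is ambiguous. Immediate reactions frequently qualify, while postponed ones enjoy a broader margin whether or not they are closer together. Earnings alone thus cannot establish coordination.

Because the pattern differs from one laboratory to another, design begins with a pilot. Read the response time (RT) distributions and raw intervals together with payouts to determine how prevalent and how profitable racing is.

Where it is both, and deliberate timing is the goal, a speed penalty is worth trying. With RT in seconds, define A = (exp(RT) − 1)/2.5 for responses before 1.6 s and A = RT thereafter. Pay when |RT1 − RT2| < (A1 + A2)/8. For responses around 0.3 s, the margin drops from 75 to 35 ms. Participants are warned that rapid responses increase the difficulty, but are given neither equation nor breakpoint. The procedure is workable for men in paired scanners, although a reduction in racing has not been established, so it requires its own pilot.

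Where racing is infrequent or seldom pays, retain the original rule and report its frequency with the RTs and intervals.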